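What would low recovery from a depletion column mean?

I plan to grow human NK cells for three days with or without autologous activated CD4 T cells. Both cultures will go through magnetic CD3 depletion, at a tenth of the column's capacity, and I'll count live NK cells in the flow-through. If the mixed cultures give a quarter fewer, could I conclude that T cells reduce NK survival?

Best answer: Most people would suspect an overloaded column, but you are far below capacity.

I'd question letting one molecule stand for a whole cell after days of mixing. Molecules can turn up away from their source. For instance, some RNAs form nuclear spots far from their genes, possibly by migrating, and mislead anyone mapping the gene. Your magnet selects for CD3 wherever it sits, so NK cells bearing it could stay on the column and be presumed dead.

After culture with activated CD4 T cells, about 6–40% of human NK cells carry acquired CD3, and dim CD4 also appears. Strict flow gates lose these cells, probably including the helped ones. Whether your column does so needs checking. Label NK cells with CFSE before culture, then count live, labelled singlets in the input, flow-through and retained fraction, keeping CD3-dim events. Column loss should show up as extra NK cells retained from mixed cultures. Judge NK yield from the counts taken before depletion.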